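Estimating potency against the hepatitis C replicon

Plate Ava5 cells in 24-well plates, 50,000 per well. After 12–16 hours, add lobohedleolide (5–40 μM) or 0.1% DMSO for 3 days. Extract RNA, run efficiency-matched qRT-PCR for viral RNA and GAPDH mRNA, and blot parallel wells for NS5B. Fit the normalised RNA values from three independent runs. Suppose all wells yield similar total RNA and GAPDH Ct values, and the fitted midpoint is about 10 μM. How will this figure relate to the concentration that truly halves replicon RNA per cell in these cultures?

My first question is whether viral RNA could fall simply because three days of compound makes the cells sick. Lobohedleolide has a reactive lactone, and the replicon depends on healthy host cells, so this is plausible. But toxicity severe enough to halve replicon RNA should also leave fewer cells, less total RNA and later GAPDH Ct values. Losing half the cells would roughly halve the RNA yield, which would show even if equal amounts then went into each reaction. Here both measures hold steady up to 40 μM, four times the midpoint, so substantial toxicity at 10 μM is unlikely. A subtler effect on a host pathway remains possible, but that would change the mechanism without changing the concentration at which replicon RNA halves.

Next I wonder about the denominator. If the compound changed GAPDH mRNA per cell, the ratio would misstate viral RNA per cell. To hide that, cell number and total RNA per cell would have to shift in compensating ways across the whole dose range, which seems far-fetched. Matched amplification efficiencies remove the other obvious source of distortion.

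Finally, I consider the fit. A midpoint equals the halving concentration only if the curve runs from the control level towards zero. With a simple slope of one, I would expect roughly 67% remaining at 5 μM and 20% at 40 μM, so the doses bracket the crossing well, although they define the plateaus loosely. Fixing the top at the DMSO value and reading off the 50% crossing takes care of that.

I therefore expect about 10 μM to be a fair estimate of the concentration that halves replicon RNA per cell, within ordinary assay error and with no appreciable bias either way. I would report it as the three-day EC50 in Ava5 cells, with its confidence interval, and expect NS5B to decline broadly in parallel.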